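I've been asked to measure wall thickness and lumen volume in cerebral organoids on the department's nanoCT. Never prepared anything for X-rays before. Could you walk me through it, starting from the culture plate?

I'd fix them, stain with iodine and scan them wet, since unstained tissue gives little contrast and drying collapses lumens. Try a few spares first, and ask the operator what fits, as some nanoCTs only cover a fraction of a millimetre.

- Photograph the organoids with a scale, then transfer them to PBS with a cut pipette tip. Remove any Matrigel with cold cell recovery solution.
- Fix in 4% paraformaldehyde overnight at 4°C, handling it in a hood, then wash three times in PBS.
- Stain in phosphate-buffered Lugol's, about 0.5% iodine and 1% potassium iodide, for 24 to 48 hours in the dark. Buffering limits shrinkage.
- Rinse briefly, rephotograph to measure shrinkage, and mount without bubbles in 1% low-melting agarose in a sealed pipette tip.
- Let it settle for an hour, then scan at about 50 to 60 kV with 1 to 3 µm voxels, keeping the whole organoid in view.
- Segment tissue and lumens in Dragonfly or 3D Slicer for volumes, then use Fiji's Local Thickness on the walls.

A dim centre usually needs longer staining, while doubled edges suggest movement. If boundaries remain indistinct, try 1% phosphotungstic acid for several days. Section one pilot organoid afterwards, because necrotic cavities can pass for lumens and the wall's outer edge can be hard to place.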